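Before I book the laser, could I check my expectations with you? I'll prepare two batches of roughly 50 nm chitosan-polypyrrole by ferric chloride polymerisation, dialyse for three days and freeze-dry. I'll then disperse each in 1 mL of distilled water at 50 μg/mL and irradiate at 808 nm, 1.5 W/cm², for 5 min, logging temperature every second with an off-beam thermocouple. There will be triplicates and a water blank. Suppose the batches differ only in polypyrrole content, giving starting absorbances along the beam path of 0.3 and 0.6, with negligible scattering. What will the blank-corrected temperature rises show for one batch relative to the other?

Those absorbances are high enough that doubling them won't double the heating. The absorbed fraction is 1 − 10^(−A), so you get about 50% at 0.3 and 75% at 0.6. That assumes they hold steady, so could the particles bleach? They would need to lose appreciable absorbance within five minutes, but polypyrrole is a robust conjugated polymer, and this irradiance with moderate warming in water shouldn't degrade it. I'm comfortable using the starting values. With matching volumes, heat losses and conversion efficiency, both curves should have the same shape, and the more absorbing batch should show about 1.5 times the blank-corrected rise throughout. Go ahead and book the laser.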